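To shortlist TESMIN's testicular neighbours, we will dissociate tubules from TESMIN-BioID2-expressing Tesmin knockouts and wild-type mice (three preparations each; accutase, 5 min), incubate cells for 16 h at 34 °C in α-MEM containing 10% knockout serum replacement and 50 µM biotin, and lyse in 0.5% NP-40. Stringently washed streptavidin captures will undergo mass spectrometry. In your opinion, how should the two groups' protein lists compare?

BioID was developed in cultured cell lines, and it relies on cells that stay alive, make ATP, take up biotin and keep the bait in its proper place through many hours of labelling. Germ cells are less comfortable in culture because they depend on Sertoli cells, so I would first ask whether 16 hours outside the tubule could give TESMIN false neighbours. For that to dominate, much of the fusion would have to relocate in cells that remain metabolically active. Your digestion is brief, 34 °C suits testicular cells, α-MEM supplies pyruvate, and spermatocytes generally tolerate overnight culture. Cells that die lose ATP and stop labelling, so deterioration should mainly cost yield, with perhaps a few stress proteins added.

The comparison also assumes similar cell populations. Tesmin loss arrests meiosis, so a fusion that failed to rescue would leave you comparing quite different testes. Normal histology and sperm production in the transgenic knockouts would settle that, if you have not already checked.

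Finally, 0.5% NP-40 is gentler than the usual denaturing lysis and may leave tightly chromatin-bound partners in the pellet. TESMIN occupies both cytoplasm and nucleus during meiotic progression, so this could shorten the nuclear part of your list, but it is unlikely to erase the difference between groups.

Provided the fusion rescues, I expect a shared background with a reproducible set of proteins enriched in the TESMIN-BioID2 samples. Both lists should contain abundant endogenous biotin enzymes, including pyruvate, propionyl-CoA, methylcrotonyl-CoA and acetyl-CoA carboxylases, along with some sticky proteins. The transgenic captures should additionally contain self-labelled TESMIN-BioID2 and its neighbours, plausibly including MuvB components such as LIN9, given TESMIN's relationship to LIN54. Rank candidates by quantitative enrichment over wild type. That will give you a reasonable shortlist of nearby proteins, which need not be direct binders.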